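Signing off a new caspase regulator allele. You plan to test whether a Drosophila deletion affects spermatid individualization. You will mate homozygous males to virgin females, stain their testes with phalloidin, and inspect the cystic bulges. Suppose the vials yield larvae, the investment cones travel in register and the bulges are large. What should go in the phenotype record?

Entering "individualization normal" could clear a line in which about half the cysts are defective. All three signs can accompany that much failure. This is known from one mutant, and its frequency elsewhere is unknown.

Before signing off, examine the deletion and a matched control by electron microscopy. Use at least two to three testes each; males two to four days old, reared at 25°C, are suitable. Choose central cysts with differentiated mitochondrial derivatives, since immature spermatids normally share cytoplasm. Some chosen cysts may still be individualizing and resemble failures, so treat the control identically.

Keep two scores per cyst: whether all 64 spermatids have their own membranes, and whether the cytoplasm has been removed. Enclosed spermatids can still carry large fingers of it.

If either fault clearly exceeds the control level, record a defect despite the larvae. Otherwise, enter the counts and "no large defect detected." If you cannot get sections, limit the record to fertile males with normal-looking cones.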